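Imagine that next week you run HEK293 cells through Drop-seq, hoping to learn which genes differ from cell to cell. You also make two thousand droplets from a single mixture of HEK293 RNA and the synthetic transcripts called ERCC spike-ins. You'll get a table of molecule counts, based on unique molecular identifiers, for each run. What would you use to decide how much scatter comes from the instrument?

In some droplet runs on a uniform RNA mixture, the sample's own genes behave almost like ideal counting events. Allow for each droplet's total, and their variance is about their mean, which we call Poisson. The ERCCs in those same droplets are noisier. Use them as your yardstick, and you blame the instrument for real biology. Other labs have seen other outcomes, so look at your own two thousand droplets.

Start with the totals, because they produce most of the apparent extra scatter in raw control counts. Write N_i for the human counts in droplet i, k_i for one transcript's count, and n for the number of droplets. That transcript's share is M = Σk_i/ΣN_i. Its weighted scatter is V = ΣN_i(k_i/N_i − M)²/(n − 1).

Put V/M on the vertical axis and mean count, μ, on the horizontal. Are the genes plainly above one? Then fit them alone to 1 + φμ, where φ describes the excess. Are genes and equally abundant ERCCs both at one? Use V = M and keep everything. Are only the ERCCs high? Remove them, and use V = M.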